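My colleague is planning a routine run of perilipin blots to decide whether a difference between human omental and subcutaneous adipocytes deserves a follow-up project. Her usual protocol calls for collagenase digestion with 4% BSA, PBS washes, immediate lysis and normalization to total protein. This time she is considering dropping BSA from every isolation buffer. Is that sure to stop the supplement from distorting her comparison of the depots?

She should drop it, from the digest as well as the washes. Yes, that removes this source of distortion, because BSA that is never added cannot reach the lysate.

Under her usual protocol, albumin can remain even after three extra washes. It then makes up part of the measured protein, leaving less cellular material in a lane that may look perfectly ordinary. Perilipin divided by total protein reads too low. If the two preparations retained different amounts, she could pursue a spurious depot difference or miss a real one. Depending on her antibodies, she could also see a false band around 60 kDa.

What is less certain is how many cells she will recover. Yield seems to be preserved without BSA, but there is little evidence on that point. On the first attempt, she should record cell yield from each depot and inspect the cells for rupture under a microscope. If both are acceptable, she should process all the pairs without BSA and base the follow-up decision on those blots.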